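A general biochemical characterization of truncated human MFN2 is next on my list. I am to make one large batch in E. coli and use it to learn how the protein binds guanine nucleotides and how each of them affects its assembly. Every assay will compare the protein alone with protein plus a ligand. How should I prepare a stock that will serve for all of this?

Most people would reach for a standard GTPase buffer with 400 mM NaCl and 5 mM MgCl₂. That would leave my stock loaded with bacterial nucleotide and predominantly dimeric, skewing the binding curves and concealing the assembly I want to see.

High salt without magnesium gives empty monomer, possibly by destabilizing the bound nucleotide and the dimer together. I will break the cells and do the entire Ni-NTA run in 1 M NaCl at pH 7.5, then dialyze overnight into 800 mM NaCl. Magnesium stays out of all of it, even the protease step. It first appears at gel filtration, at 5 mM MgCl₂ in 20 mM HEPES at pH 7.5, 150 mM KCl and 1 mM DTT.

Binding capacity could still be just half the nominal value, so I will measure it. I will release the stock for assays when an untreated sample runs as monomer by light scattering and a known, denatured amount shows negligible GDP and GTP against HPLC standards.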